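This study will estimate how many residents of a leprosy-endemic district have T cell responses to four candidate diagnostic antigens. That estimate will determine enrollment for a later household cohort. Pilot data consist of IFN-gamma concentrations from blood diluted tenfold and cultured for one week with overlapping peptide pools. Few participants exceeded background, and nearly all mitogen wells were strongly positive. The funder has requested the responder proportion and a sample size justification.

**Status of pilot data.** These values will not determine enrollment. Peptides probably degrade in whole blood before they can sustain a week of proliferation, so true responders may be counted as negative. Mitogen wells cannot detect this failure.

**Primary measurement.** We will repeat the pilot with recombinant proteins at 5 µg/mL in 1:10 blood for seven days. Endotoxin will be kept below about 0.1 EU/mL. Controls will be medium, mitogen, a known protein antigen and an irrelevant protein made identically.

**Format check.** Because the evidence is limited and varies between laboratories, we will first run the known antigen in both formats, overnight and for a week, in sensitized and unexposed donors. Peptide responses confined to the overnight assay will suggest an artifact.

**Estimation.** We will subtract individual backgrounds and set thresholds from unexposed donors. Enrollment will equal the required number of responders divided by the protein-based responder proportion, with allowance for uncertainty and dropout.

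**Contingency.** If proteins are unavailable, we will use the pools overnight and report a separate endpoint that favors circulating effector cells.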